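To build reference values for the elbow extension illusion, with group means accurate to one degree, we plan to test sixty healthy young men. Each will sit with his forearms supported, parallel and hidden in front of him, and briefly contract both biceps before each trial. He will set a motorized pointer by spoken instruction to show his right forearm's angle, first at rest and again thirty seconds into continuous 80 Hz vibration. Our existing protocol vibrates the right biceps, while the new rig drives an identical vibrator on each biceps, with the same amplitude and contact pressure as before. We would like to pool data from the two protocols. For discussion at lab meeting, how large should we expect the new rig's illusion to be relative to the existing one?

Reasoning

The right biceps receives the same stimulus in both rigs, so its spindles should signal the same apparent lengthening. Does that guarantee the same perceived angle? It does only if the left vibrator contributes nothing to the judgment.

Could its vibration travel through the supports? Some might, but after passing through the frame and soft tissue it should be weak beside a vibrator pressed directly on the muscle. The preliminary contraction also takes up slack in the spindles and raises their resting discharge, leaving less room for vibration to increase it. However, both biceps are contracted in both protocols, so that effect is shared, as is adaptation over thirty seconds.

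What does the second vibrator do within the nervous system? It makes the left arm signal extension too. The brain judges forearm position partly from the difference between the two arms' signals, and parallel, hidden forearms invite that comparison. With one biceps vibrated, the right arm signals extension and also disagrees with the left. With both vibrated equally, its own signal remains but the disagreement largely vanishes. Whatever share of the illusion comes from that difference should be lost.

Does the pointer get around this? It avoids using the left arm as the indicator, and it brings in a visual judgment that may lean less on comparison between arms. But the left arm's input still reaches the brain. I would therefore expect partial reduction, with complete cancellation unlikely. Would that be enough to matter? If the illusion were six degrees, losing a third would cost two degrees, and pooling equal numbers would shift the mean by one, using up the whole error allowance. Testing sixty men cannot average away that bias.

My forecast for lab meeting is a smaller illusion with the new rig. I am moderately confident of the direction but cannot give a dependable ratio. Given that risk, I would keep the reference values separate and measure the difference by running both protocols in counterbalanced order in the same men.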